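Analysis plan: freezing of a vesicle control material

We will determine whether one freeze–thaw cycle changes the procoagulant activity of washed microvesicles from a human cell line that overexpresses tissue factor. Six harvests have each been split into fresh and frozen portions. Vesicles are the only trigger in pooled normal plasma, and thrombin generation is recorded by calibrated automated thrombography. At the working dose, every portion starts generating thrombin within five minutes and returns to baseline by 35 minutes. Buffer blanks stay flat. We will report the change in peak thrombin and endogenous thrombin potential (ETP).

The curves will be analysed as recorded, in untreated plasma.

Vesicle-triggered assays need extra preparation when the trigger is weak, as it usually is with vesicles from healthy blood. The plasma's tissue factor pathway inhibitor (TFPI) then damps the reaction so much that curves start late, repeat poorly and fail to finish. The remedy is to block TFPI with antibodies, using plasma collected in low-contact-activation tubes. Here, every portion starts within five minutes and finishes by 35, so the trigger is ample. ETP can be calculated, and the software has the tail it needs to correct for thrombin bound to alpha-2-macroglobulin. No anti-TFPI antibody is needed.

The analysis will proceed as follows.

1. We will confirm that each pair was tested at the same vesicle dose, in the same plasma lot, with calibrator wells containing that plasma.
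2. We will inspect the raw traces for bubbles and dispensing failures, and record the reason for any excluded well.
3. We will export corrected peak, ETP and lag time using the same software settings throughout.
4. We will calculate each duplicate coefficient of variation as 100 × standard deviation ÷ mean, then average the duplicates. The harvest is the unit of analysis.
5. For each harvest and measure, we will calculate d = ln(frozen ÷ fresh).
6. We will report the geometric mean ratio, exp(mean d), with a 95% confidence interval of exp(mean d ± 2.571 × s ÷ √6), where s is the standard deviation of the six values of d.
7. We will plot all six pairs and treat peak as the primary outcome, because ETP tends to respond less to changes in trigger strength.

The conclusion will apply to this material at its working dose. An interval that includes one will support stability only if it also excludes changes large enough to matter for a control material.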